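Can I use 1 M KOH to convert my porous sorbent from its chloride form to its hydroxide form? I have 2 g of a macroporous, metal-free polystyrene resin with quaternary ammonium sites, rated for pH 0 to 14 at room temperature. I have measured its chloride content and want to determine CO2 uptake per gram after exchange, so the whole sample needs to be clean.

Pass a generous excess of your 1 M KOH slowly through the resin at room temperature. These sites prefer chloride to hydroxide, so a continuing supply of fresh solution matters most. Keep going until a sample of effluent, acidified with nitric acid, stays clear with silver nitrate. Then rinse with CO2-free water until the washings are near neutral. Protect the resin from air and avoid hot drying, which degrades the hydroxide form. Determine dry mass on a separate portion.

Strong base becomes a concern when a sorbent contains metal that it can extract and precipitate. With the cobalt framework Co2Cl2(bbta), KOH can leave Co(OH)2 in the product, and the gentler choice is three 24-hour, room-temperature soaks in 1 M aqueous ammonia at 1 mL per mg. Reports on that material are mixed, so anyone making it should check their own powder by diffraction.

Your resin has no metal to lose and is rated for this pH. Go ahead with KOH, and confirm the hydroxide capacity by titration as usual.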